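A fluorescent marker in a plasmid mixture is meant to identify cells that express the whole mixture. With three or more plasmids, however, many glowing cells fail to express at least one, for reasons unknown. Counting them all as complete understates the output of those that really are.

A reporter for activated fibroblasts errs the other way. Early after a mouse heart attack it misses most activated cells, probably through a delay in its appearance, and they end up among the negatives. The mechanisms needn't be related, but both methods are presumed to cover a population that they only partly cover.

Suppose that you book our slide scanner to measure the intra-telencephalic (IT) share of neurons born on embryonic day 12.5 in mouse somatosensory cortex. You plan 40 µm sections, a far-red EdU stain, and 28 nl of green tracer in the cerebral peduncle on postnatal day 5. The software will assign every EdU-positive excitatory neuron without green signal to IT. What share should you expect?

Expect nearly 100%, and please don't believe it. Like the plasmid mixture, the injection is assumed to work throughout its target, and as with the fibroblasts, whatever it misses swells the negative class. Small peduncle injections chiefly label neurons born on day 13.5 and pass over yours. Your cohort also lacks callosal label, so calling it IT can turn the apparent birth order around. Rescanning won't reveal tracer that never arrived.

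We recommend giving IT neurons their own label. On postnatal day 5, before their temporary axons are pruned, saturate the corpus callosum with 0.5% fluorescent cholera toxin B, using two sites of about 460 nl. Bring us the opposite hemisphere from day 10. Accept brains with most upper-layer neurons and roughly 30% of layers 5B and 6 labelled, and set the software to call only callosally traced cells IT.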